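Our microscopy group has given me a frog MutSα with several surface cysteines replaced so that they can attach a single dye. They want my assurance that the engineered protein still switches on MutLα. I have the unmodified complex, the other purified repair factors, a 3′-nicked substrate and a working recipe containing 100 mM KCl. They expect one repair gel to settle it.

One gel could pass a damaged construct, because 100 mM KCl can conceal poor activation even while repair fully depends on MutLα cutting. I will compare engineered and unmodified complexes at 100 and 140 mM, in both repair and nicking reactions, with identical totals after counting stock buffers. I will subtract background and divide engineered by unmodified activity. A quotient that shrinks at higher salt means the substitutions have a cost. Little evidence fixes the upper concentration, especially for frog proteins, so I will reduce it if the unmodified complex falters.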